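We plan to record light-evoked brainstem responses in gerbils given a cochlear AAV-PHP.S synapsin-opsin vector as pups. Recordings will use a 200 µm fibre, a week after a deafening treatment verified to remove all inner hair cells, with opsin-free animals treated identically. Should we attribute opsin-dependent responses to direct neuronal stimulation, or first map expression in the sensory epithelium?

Best answer: Heating by the fibre is what most people would query, but your opsin-free animals will reveal any such artefact.

You do seem to be trusting a promoter to identify the responding cells, and a label considered exclusive in one tissue can include other cells elsewhere. Indeed, this vector labels most inner hair cells after neonatal injection, as can be counted in 220 µm sections perpendicular to the modiolus. Those cells could excite the nerve, making indirect stimulation look direct.

That requires hair cells to be there when the light comes on, however, and your deafening removes them. Whatever they once expressed, they cannot contribute on recording day. Take the first option: compare the two groups and attribute the opsin-dependent response to direct stimulation of neurons.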